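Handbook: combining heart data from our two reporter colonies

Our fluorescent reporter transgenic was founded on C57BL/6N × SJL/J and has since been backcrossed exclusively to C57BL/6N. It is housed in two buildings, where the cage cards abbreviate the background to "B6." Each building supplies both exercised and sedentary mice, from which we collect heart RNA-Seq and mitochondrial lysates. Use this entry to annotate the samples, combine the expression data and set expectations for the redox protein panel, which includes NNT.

1. Enter Nnt as intact on the basis of ancestry. Mixed founders make this locus uncertain when one contributing strain is C57BL/6J, which carries a deletion. That is why K18-hACE2 mice, founded on C57BL/6J × SJL/J, must be typed individually regardless of their paperwork. Our reporter descends only from C57BL/6N and SJL/J. Both have intact Nnt, so there is no deleted allele to segregate and no need for individual PCR or exon searches.

2. Write out the founding cross and the backcross strain in the sample sheet. Outside readers could mistake "B6" for C57BL/6J. Mark the Nnt entry as inferred from the pedigree, so that its basis is clear, and avoid calling the line pure, because some SJL/J sequence may remain.

3. Add building, sex, age, litter, exercise group and library batch for each mouse. These are the ordinary sources of variation that the analysis may need to account for.

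4. Process all libraries through the same quality checks and quantification pipeline. Using one reference and one set of parameters prevents processing differences from appearing as differences between colonies.

5. Combine the data and estimate the exercise effect with building in the model. Both buildings contribute both groups, so housing and exercise can be separated. Leave Nnt status out, because a value shared by every animal explains no variation.

6. Expect full-length NNT in every lysate. Normalize it to a mitochondrial loading control, since exercise and preparation yield can change the amount of mitochondrial material. If a lane is blank, check sample quality and transfer first, as you would for any other protein in the panel.

7. Revise this entry if the line is ever crossed to C57BL/6J or to a strain of uncertain ancestry. Such a cross could introduce the deletion, and the pedigree would then no longer settle the genotype of later generations.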